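Read a bacterial rescue experiment hastily and you may thank the wrong ingredient. You give a mutant its missing gene, induce it with sugar, and susceptibility to bacterial viruses returns. But in some metabolic mutants sugar does that without the gene, so the empty-vector control comes up positive.

Now take malaria parasites. You attach a candidate activating domain to the DNA-binding protein TetR, and a reporter lights up. Yet TetR alone can light it, by an unknown mechanism. In both cases, a correctly made negative control has an effect, because it retains everything except the feature under test.

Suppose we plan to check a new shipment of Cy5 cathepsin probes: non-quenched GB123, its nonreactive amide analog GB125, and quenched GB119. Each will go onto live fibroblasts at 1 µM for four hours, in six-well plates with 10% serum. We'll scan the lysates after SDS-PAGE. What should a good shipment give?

Notice that one reagent lacks a single function but keeps the rest of its substance, and so keeps whatever that substance does. GB125 is our empty vector with sugar, our TetR without a domain. If we demand a blank lane, we may reject good material as contaminated or mislabeled. We may also credit the active probe's warhead with too much.

You couldn't deduce the actual pattern, so learn it. These non-quenched probes label serum albumin without the warhead, and SDS-PAGE doesn't remove the signal. We don't know why. Expect a strong band near 66 kDa with both GB123 and GB125, and a weak one with GB119.

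Judge the shipment at 24–35 kDa. There GB123 should show cathepsins B and L, GB119 mainly L, and GB125 nothing. Confirm that an hour's pretreatment with 50 µM JPM-OEt suppresses those bands, and investigate GB125 if it labels them.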